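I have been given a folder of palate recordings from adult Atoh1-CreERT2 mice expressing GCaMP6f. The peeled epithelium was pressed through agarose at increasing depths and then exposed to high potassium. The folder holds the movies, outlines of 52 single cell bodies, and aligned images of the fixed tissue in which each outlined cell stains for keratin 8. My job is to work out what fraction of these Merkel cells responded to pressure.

This driver would worry me if GCaMP were my only evidence of identity. In oral epithelium it can label mostly non-Merkel cells, and those respond to pressure too. But each of my outlines is one cell confirmed by keratin 8, so I can call these Merkel cells and proceed normally. I will register the movies, drop defocused frames, subtract background, and calculate (F − F0)/F0, with F0 as baseline fluorescence. After excluding cells that never recover, I will report the fraction of potassium-responsive cells that also responded to pressure.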